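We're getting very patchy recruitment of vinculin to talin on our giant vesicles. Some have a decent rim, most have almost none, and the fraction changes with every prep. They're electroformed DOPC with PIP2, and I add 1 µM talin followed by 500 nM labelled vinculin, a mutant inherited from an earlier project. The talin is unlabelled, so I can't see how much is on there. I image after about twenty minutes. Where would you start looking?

I'd start with the PIP2, because variation between vesicles and preps points to the membrane. Electroformation can incorporate it unevenly, and talin needs it for recruitment and activation.

1. Check PIP2 by adding about 200 nM fluorescent PLCδ PH domain to a separate aliquot. If the rims are equally patchy, use fresh lipid at 5 mol%, dissolved in chloroform, methanol and a little water, and try PVA-assisted swelling. Use vesicles the same day and keep divalent cations low, as they cluster PIP2.
2. If PIP2 is uniform, talin binding may be marginal. Label some and include it at 10 to 20%. If its rims are weak, spin out aggregates, try 50 to 75 mM salt with matched osmolarity, and add 10 to 20% DOPS. Passivate the chamber with casein.
3. If talin is uniform, suspect the vinculin. Sequence the plasmid, since T12 and N773A/E775A weaken autoinhibition whereas A50I impairs talin binding. Labelled vinculin D1 (residues 1 to 258) is a good positive control.

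On the next prep, preincubate talin for 20 minutes, mix gently but thoroughly, and image at 20 and 60 minutes to catch slow recruitment. Include a sample without talin, because activated vinculin can bind PIP2 itself, so even your good rims may not report talin.

If the vesicles stay variable, lipid-coated silica beads are usually more uniform.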